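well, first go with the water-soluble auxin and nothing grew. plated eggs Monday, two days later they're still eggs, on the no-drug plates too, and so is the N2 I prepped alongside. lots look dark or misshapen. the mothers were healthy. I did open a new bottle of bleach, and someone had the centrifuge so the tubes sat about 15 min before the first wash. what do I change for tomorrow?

You almost certainly overbleached the eggs. Fresh bleach plus an extra 15 minutes is enough to kill embryos, and dead N2 and no-drug controls mean the auxin isn't to blame. For tomorrow:

1. Claim the centrifuge and have M9 ready before adding bleach.
2. Check the new bottle's strength. For 5 mL, use 3.5 mL of worms in water, 0.5 mL of 5 M NaOH and 1 mL of plain 5 to 6% bleach. If it's around 8%, use 0.65 mL and make up the difference with water.
3. Shake and check under the scope every minute. Stop when most adults have broken open, usually at 4 to 6 minutes.
4. Immediately fill to 15 mL with M9, spin for 30 to 60 seconds at about 1,000 g, and wash three times. Dilution only slows the bleach, so don't pause here.
5. Plate some eggs on ordinary NGM as well. Most should hatch by the next morning at 20°C. If they don't, cut the bleaching time further.

If you're short of gravid adults or want a backup, let about ten lay on each test plate for two hours and then pick them off. That gives you enough synchrony to test the auxin without any bleach.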